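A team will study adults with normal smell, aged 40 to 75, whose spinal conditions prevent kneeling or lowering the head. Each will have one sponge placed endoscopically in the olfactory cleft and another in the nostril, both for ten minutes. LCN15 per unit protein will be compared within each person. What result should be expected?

Age differences might seem troublesome, but every comparison is within one individual.

The plan does rely on a contact sample from intermingled tissues, where a neighbour's protein can dilute the wanted signal. Respiratory mucus probably does this to cleft sponges, and a small head-down lavage normally gives about tenfold better enrichment of this Bowman's gland marker.

That advantage, however, requires a posture that lets saline pool in the cleft. These volunteers cannot adopt it, and an upright rinse cannot be assumed equivalent. This is a circumstance in which sponges remain the appropriate choice.

The team should proceed as planned. On limited evidence, they can expect similar total protein concentrations from both sponges, with several times more LCN15 per unit protein in the cleft sample.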